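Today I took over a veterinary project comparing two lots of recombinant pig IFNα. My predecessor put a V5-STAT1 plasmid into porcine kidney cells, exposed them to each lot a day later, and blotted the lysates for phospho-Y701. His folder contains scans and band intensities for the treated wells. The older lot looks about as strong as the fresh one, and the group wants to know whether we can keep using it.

These bands arise whenever a kinase phosphorylates Y701, whatever prompted it. With STAT1 in excess, that can happen without any type I interferon signal. A high baseline would flatten the response and could make a weakened lot look potent.

I can't predict whether pig cells do this. Support for it is slim and comes from mouse fibroblasts, whereas tagged STAT1 can track signaling faithfully in human Huh-7 replicon cells. The discrepancy has no established cause.

My best move is to drop the plasmid and compare dilution series of both lots on the cells' own STAT1. For each dose, I'll take phospho-Y701 over total STAT1 and divide by that ratio in untreated cells.

Before trusting the V5 format, I'll need parental and IFNAR1-knockout cells, with and without cytokine, carrying STAT1 plasmid, empty vector or nothing. It would be easy to blame a resting band on DNA-induced interferon, but that explanation predicts its loss in the knockout. If it stays and grows with plasmid dose, excess STAT1 is the likelier source.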